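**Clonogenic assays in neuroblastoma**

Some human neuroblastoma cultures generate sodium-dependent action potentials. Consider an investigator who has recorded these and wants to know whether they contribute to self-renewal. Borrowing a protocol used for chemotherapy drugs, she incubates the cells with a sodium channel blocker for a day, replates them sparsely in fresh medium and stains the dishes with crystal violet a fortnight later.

A brief exposure suits drugs that leave lasting damage. A reversible channel blocker may instead leave an adaptation. Excitable cells can compensate for silence and become hyperactive when released, a response called homeostatic plasticity. Replating may therefore stimulate them, and the extra colonies would wrongly suggest that firing restrains self-renewal.

The proper test keeps the blocker present from plating to staining, renewing it at each feed. Run this beside vehicle and washout dishes, and apply all three conditions to a non-excitable line. In sister cultures, measure phospho-CREB at baseline, under block and at several intervals after removal. Use recordings where possible to confirm that suppression lasts.

Fewer colonies under verified, continuous block, with no change in the non-excitable line, indicate that firing supports clonal growth. An increase after washout is compatible with that reading. Short-term viability may reveal neither effect.

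The evidence for this reversal comes from small-cell lung cancer, so the washout dishes must establish whether neuroblastoma behaves similarly. No recovery period can be assumed to remove the effect.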